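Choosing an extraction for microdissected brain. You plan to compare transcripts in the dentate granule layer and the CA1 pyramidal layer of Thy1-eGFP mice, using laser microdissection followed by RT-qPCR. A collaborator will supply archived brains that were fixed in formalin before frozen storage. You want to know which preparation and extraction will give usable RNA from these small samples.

Most people would reach first for a fixed-tissue RNA kit with a crosslink-reversal step, and here they would be right.

A different route deserves a test when the animals have yet to be collected and fixative would serve only to keep the reporter visible. Fixation generally lowers RNA recovery and quality. Unfixed brain that is perfused with sucrose and left in it overnight retains identifiable bright eGFP microglia after dehydration, with an RNA integrity number above 8, though another line would have to be checked.

These brains, however, have already been through formalin. Sucrose cannot undo that, and an extraction intended for fresh tissue would leave much of the crosslinked RNA behind.

Dissect each layer, digest with proteinase K, heat for the time the kit specifies, and treat with DNase. Reverse-transcribe with random or gene-specific primers, keep amplicons below about 100 bases, and include controls without reverse transcriptase. If yield is low, check that digestion is complete and pool more sections from the same brain. Proceed with the fixed-tissue kit.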